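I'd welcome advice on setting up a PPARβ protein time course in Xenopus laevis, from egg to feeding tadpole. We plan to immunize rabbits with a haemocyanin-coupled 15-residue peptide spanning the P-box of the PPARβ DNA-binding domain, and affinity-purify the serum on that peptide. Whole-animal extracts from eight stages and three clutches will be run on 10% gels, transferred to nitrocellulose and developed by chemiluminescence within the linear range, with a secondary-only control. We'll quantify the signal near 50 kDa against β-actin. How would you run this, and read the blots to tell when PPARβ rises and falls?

The signal begins with the peptide. The P-box is identical in PPARα, β and γ, its flanks are highly conserved, and its core is shared with RXRs, RARs and thyroid hormone receptors. Affinity purification discards anti-haemocyanin antibodies but retains those recognizing this shared sequence.

Extraction then pools receptors from every tissue. Some nuclear protein may remain in the pellet, and yolk can distort early lanes, although denaturing extraction and yolk removal can manage both. The gel cannot restore specificity, because many of these receptors run near 50 kDa, transfer together and contribute to one band. A relative of comparable abundance could mask a fall or create a peak, which is likely across development. The secondary-only control would still be clean. Finally, actin varies with stage and can skew the ratio.

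As planned, the blots would show a mixture of nuclear receptors and could not time PPARβ changes. Immunize instead with a PPARβ-specific peptide from the divergent N-terminal region, checked against both homeologues. Confirm that the antibody detects expressed Xenopus PPARβ but not α or γ, and that the embryonic band weakens after knockdown. Then run the eight stages with equal embryo equivalents, a total-protein stain and a common reference extract, reading rises and falls from that validated band.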